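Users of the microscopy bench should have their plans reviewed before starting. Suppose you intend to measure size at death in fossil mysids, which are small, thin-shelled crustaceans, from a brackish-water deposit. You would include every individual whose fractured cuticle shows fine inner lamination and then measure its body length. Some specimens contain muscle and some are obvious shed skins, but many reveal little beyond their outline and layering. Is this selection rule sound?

1. Treat the rule as unverified. Moults of one freshwater fossil prawn can retain inner lamination, and if mysid moults do too, shed skins would enter your death sizes.
2. Choose three to five muscle-bearing carcasses and as many clear moults, matched for bed and size, to provide independent references.
3. Score electron micrographs of existing breaks at matching positions blind, to limit bias.
4. If only moults consistently lack inner laminae, use lamination as support and confirm on further specimens. Otherwise, leave lamination-only individuals unassigned and omit them from the death sizes.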